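Dear colleague,

A box core from the deep seabed is often sieved only to twenty centimetres. Core after core can yield tiny, sexually mature clams, and the species gets described as minute. Much larger adults may nevertheless exist, perhaps deeper down or thinly scattered, and more of the same sampling hardly helps.

Mouse genetics has its own version. Blots and sequencing can both approve a gene replacement that has actually left a normal copy next door. Neither notices, because the animal's second chromosome provides a normal signal regardless. In both fields, evidence piles up without ever testing what it all assumes. Now to your schedule.

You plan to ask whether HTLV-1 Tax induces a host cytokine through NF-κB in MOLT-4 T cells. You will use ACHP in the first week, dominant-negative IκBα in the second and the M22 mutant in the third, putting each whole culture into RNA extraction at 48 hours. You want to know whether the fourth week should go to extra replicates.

All three weeks depend on delivering an equal stimulus, and if that fails, repeats will only make a biased answer more precise. They would be your extra cores. Your hidden gene copy is Tax protein, which no RNA measurement counts. Should it fall, you could assign the cytokine to NF-κB when it simply had less inducer.

In T cells, Tax can need NF-κB activity to remain stable, so each of your treatments can deplete it, even from an NF-κB-independent promoter. Some groups find otherwise, so look for yourself. From the first week, save part of every harvest for a linear-range Tax blot. Keep the fourth week free to rerun any depleted condition beside a downward titration of wild-type plasmid in uninhibited cells, with total DNA fixed. Plot induction against measured Tax, and see whether the blocked samples fall well below that curve before you spend anything on more replicates.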